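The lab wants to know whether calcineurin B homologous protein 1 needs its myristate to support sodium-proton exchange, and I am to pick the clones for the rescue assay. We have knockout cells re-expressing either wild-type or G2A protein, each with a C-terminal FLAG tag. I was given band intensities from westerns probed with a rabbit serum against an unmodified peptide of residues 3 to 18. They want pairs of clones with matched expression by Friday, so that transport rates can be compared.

The whole comparison depends on equal bands meaning equal protein, and with this serum they might not. Antibodies to an unmodified N-terminal peptide can nearly miss the myristoylated form, even as a polyclonal mixture on an SDS blot, and even though the peptide starts beyond Gly2. If so, I would pair a heavily expressing wild-type clone with a weak G2A clone, and we could credit myristate for an effect of dose.

I will therefore match the clones on anti-FLAG. The existing numbers are usable only if the serum passes a check.

First, I need standards, ideally the same tagged sequence made in bacteria with and without N-myristoyltransferase. G2A lysate is my unmodified control from cells.

Second, I will confirm by intact mass that the modified standard is 210 Da heavier and has essentially no unmodified protein left.

Third, I will probe a dilution series of each with both antibodies. Good FLAG signal alongside poor serum signal would indicate masking, since bad loading or transfer would hurt both.

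Fourth, I will look for nearby cysteines that could be palmitoylated. G2A usually prevents that too, so any such sites call for cysteine mutants in both glycine backgrounds to separate the two lipids from the substitution.

Fifth, staying in the linear range, I will divide serum signal by FLAG signal and normalize to the unmodified standard. That gives r for the fully modified standard and R for each clone.

With r near one, the original intensities stand. With r near zero, they describe only the unmyristoylated pool, whose fraction I can estimate as (R − r)/(1 − r) once known mixtures confirm that signals add linearly. A clone with no serum band needs a FLAG band before I infer anything about its lipid.

This concern rests on qualitative evidence from one antiserum, so ours may be fine. Reprobing still costs far less than a misleading rescue experiment.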